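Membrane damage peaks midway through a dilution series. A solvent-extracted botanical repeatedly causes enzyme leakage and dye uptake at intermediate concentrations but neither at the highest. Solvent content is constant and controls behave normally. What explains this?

The likeliest explanation is that the active material comes out of solution at the top doses. Constant solvent doesn't guarantee solubility, and precipitates or aggregates may pull a membrane-active component down with them, lowering its free concentration. First, though, make sure those cells really are intact, because severe damage can also make both readouts look negative.

- Precipitation or aggregation fits if the top wells contain plenty of healthy cells alongside haze, droplets or particles. Prepare each dose separately from solvent stock into warm medium and mix rapidly. Read its absorbance without cells (370 nm for flavonoids) before and after a brief, low-speed spin. A percentage loss that rises with dose indicates precipitation, though it doesn't prove the cause. Test the supernatant and its dilutions, ideally measuring a marker compound by HPLC. Removing the precipitate won't restore the intended exposure.

- Assay interference is next, especially with tannin-rich or coloured extracts, which can inhibit or precipitate enzymes such as LDH and quench fluorescent dyes. Add the top dose to a known cell lysate and to detergent-permeabilised, stained cells. A fall in either signal confirms interference, which ordinary controls would miss. Washing before staining and diluting supernatants before the enzyme assay can help.

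- Rapid killing can leave nothing to measure, because cells detach or disintegrate and released enzyme loses activity or is discarded at a medium change. High tannin levels can also effectively fix cells, leaving them looking whole but dead. Sample at 15 minutes, 1 hour and 4 hours, and include floating cells in your counts.

The quickest discriminator is to examine the middle and top doses under phase contrast, then wash, replate in fresh medium and check growth after 24 to 48 hours. Normal growth at the top dose supports reduced exposure, while missing or nongrowing cells point to masked toxicity. Run the spiked controls alongside. Don't rely on short-term MTT, which can stay high in leaking cells.

If it remains unclear, use colony formation as the endpoint and fractionate the extract, which could also reveal a protective constituent. Don't treat the top dose as safe or fit a single sigmoid across the peak. Choose soluble, tested doses below the first damaging one, at your actual exposure time, since longer exposure can lower that threshold.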